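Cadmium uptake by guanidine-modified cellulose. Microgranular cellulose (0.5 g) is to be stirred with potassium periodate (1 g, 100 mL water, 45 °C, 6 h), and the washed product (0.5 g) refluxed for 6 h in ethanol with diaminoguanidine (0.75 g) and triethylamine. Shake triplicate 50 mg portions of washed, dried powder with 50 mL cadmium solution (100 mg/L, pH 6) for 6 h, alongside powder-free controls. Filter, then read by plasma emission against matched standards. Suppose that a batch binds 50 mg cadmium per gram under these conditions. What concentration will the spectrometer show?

I start with 50 mL at 100 mg/L, which puts 5.0 mg of cadmium in each flask. The 50 mg of powder binds 50 mg per gram, so it takes 2.5 mg and leaves 2.5 mg dissolved.

Could cadmium leave the solution another way? At pH 6 and about 0.9 mM, it is well short of precipitating as hydroxide. Leftover periodate or triethylamine could cause precipitation, but the material is washed after both reactions, so I expect too little to matter. Glass and filters might adsorb micrograms, whereas a 1 mg/L shift requires 50 micrograms, and the powder-free controls would reveal such a loss.

Could bound cadmium reach the plasma anyway? Fine particles or dissolved fragments of oxidised cellulose could carry it through the filter and be counted. However, about 2% of the loaded powder would have to pass to add just 1 mg/L, and refluxing and washing should already have removed most loose material. Liquid retained in the filter cake reduces the volume collected without changing its concentration.

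I therefore expect about 50 mg/L in the filtrate, after correcting for any dilution, against about 100 mg/L in the controls.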